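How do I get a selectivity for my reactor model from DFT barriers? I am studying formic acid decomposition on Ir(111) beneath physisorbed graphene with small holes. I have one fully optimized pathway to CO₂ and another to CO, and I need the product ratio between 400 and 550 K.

Barriers under a loosely held sheet can shift by over half an eV with its lateral position, which is usually unknown. That could reverse your selectivity, and your optimizations assumed free sliding. Recompute both branches with every graphene atom's x and y fixed at the starting values, leaving z free so the sheet can lift. Include acid entry and product escape in both the free and pinned sets, then solve a separate kinetic model for each. If the product ratios agree, use that value. Otherwise, carry the range into your reactor model.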